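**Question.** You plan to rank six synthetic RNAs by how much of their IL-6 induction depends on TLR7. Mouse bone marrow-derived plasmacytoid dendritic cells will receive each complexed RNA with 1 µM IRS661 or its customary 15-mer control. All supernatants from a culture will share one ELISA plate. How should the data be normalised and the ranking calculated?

**Model answer.** Variation between plates is the obvious concern, but each culture's comparisons fall within one plate.

The harder issue is that every available denominator includes a placebo. If a placebo is biologically active, ratios measure its action mixed with the treatment's. Thus a sham thread around a rat's eye can, probably by gradual tightening, cause the very glaucoma for which it is the control.

Here the placebo is the 15-mer. One laboratory's work indicates that at 1 µM it induces IL-6 and IFN-α by itself and strengthens the IL-6 response to polyU, although agonist-driven IFN-α scarcely changes. That extra IL-6 would be scored as TLR7 dependence, and might reorder the RNAs, especially the weak ones.

The design must therefore change first. Substitute a 1 µM scramble matching IRS661 in length, composition and backbone, and add vehicle wells. Confirm on both cytokines that scramble equals vehicle in medium, with transfection reagent and with each RNA. Subtract the unstimulated vehicle baseline from each response, then calculate 1 − (antagonist response / vehicle response). Repeat with the scramble as reference, and rank the RNAs only when the two calculations agree.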